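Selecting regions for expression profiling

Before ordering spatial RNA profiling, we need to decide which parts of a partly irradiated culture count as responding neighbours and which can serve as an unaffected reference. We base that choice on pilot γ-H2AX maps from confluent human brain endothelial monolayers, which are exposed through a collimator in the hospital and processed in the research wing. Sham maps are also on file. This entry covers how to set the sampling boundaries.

Set the boundaries from cultures that stayed warm and unmoved between irradiation and fixation. Transport can lower damage millimetres from the field, so a region that normally responds could be mistaken for an unaffected reference.

1. Give any drugs first, leave the medium alone, and fix both pilot and profiling dishes where they were exposed. Neighbouring cells seem to rebuild the signal at each step, and agitation likely washes the necessary messengers into the bulk medium.

2. Where a journey is unavoidable, pair it with a stationary group fixed at the same time, each with shams. A transported sham has no induced signal to lose and cannot expose the shortfall. Regard unpaired transported maps as probable underestimates.

3. Record the field on radiosensitive film below the dish, taking two thirds of peak intensity as its edge. Test that the lowest detectable dose produces no response, to exclude unseen direct exposure.

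4. Score each distance bin as 100 × positive nuclei / total nuclei, less the sham percentage. Check against foci at high magnification, because only about one nucleus in ten, or fewer, may respond.

5. Quantify the bias as stationary excess minus transported excess across a preset band. Use border-normalised curves for shape and absolute values for size. Borrow no correction factor, because the evidence is limited and suggests only a direction.

6. Map several doses and times, including the intended harvest. The response can build for hours without tracking dose, and the transport effect is uncertain at later times.

7. Check that the zone depends on signalling by using hemichannel or purinergic blockers. Since these also act inside the field, follow up by locally electroporating impermeant calcium, IP3 or reactive oxygen inhibitors outside it, alongside vehicle controls.

8. Sample responders where stationary maps exceed sham, and put the reference well beyond them. If the excess never disappears, use separate sham dishes as the reference.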